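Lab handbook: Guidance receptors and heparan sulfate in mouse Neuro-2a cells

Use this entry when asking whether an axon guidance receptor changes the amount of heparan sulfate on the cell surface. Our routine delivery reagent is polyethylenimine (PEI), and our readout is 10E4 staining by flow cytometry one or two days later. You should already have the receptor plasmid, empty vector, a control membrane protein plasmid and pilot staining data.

1. Deliver all three plasmids with Lipofectamine as the main comparison, and with PEI in parallel. PEI causes proteoglycan internalization, so a receptor that counters it can look like an enhancer against dose-matched controls.
2. Leave some wells untreated, because only these show the resting level.
3. Collect all wells together without trypsin, which would cleave proteoglycans.
4. Compare each vector sample with untreated cells before anything else. Lipids can engage proteoglycans too, so try electroporation if Lipofectamine shifts the signal.
5. Verify similar surface receptor levels with a probe that does not bind heparan sulfate, since unequal expression could mimic reagent dependence.
6. Compute R = receptor / vector from background-subtracted medians. Report log(R with PEI) − log(R with lipid), with a confidence interval over independent transfections, to show how much the reagent matters.
7. Record a resting increase only when both reagents give a rise that exceeds untreated cells. Record a return toward baseline seen only with PEI as PEI-dependent. Protection is the suggested explanation, but its evidence comes from one protein in a different cell line.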